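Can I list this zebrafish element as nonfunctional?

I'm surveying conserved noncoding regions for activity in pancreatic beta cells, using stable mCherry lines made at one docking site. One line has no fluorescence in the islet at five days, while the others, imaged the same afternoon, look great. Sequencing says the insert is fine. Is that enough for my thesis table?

A dark islet arises when beta cells leave the reporter off, but also when those cells are absent or have changed identity. Your sequencing, docking site and other lines cannot separate these cases.

Co-stain about ten larvae for endogenous insulin and mCherry, beside an age-matched fluorescent line. If insulin looks normal and mCherry is absent, enter "no detectable activity at five days." If insulin is missing too, repeat the stain to check for technical failure, and enter "inconclusive" if it stays missing. That alone would not show that the cells died. Include larval counts.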